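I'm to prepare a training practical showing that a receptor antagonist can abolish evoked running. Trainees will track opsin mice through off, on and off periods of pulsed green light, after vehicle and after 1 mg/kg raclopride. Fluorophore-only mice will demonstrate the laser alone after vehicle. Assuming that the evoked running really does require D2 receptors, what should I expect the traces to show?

The laser's innocence is being established in one physiological state and assumed in another. Yet a treatment can seem feeble simply because the test lacks whatever makes the subject responsive. Tuberculosis bacteria with a defective MetH enzyme are like that: they look far less sensitive to sulfonamides in standard medium than when vitamin B12 shuts off their backup enzyme.

Raclopride is the ingredient missing from my control condition. If it makes mice responsive to illumination, the drugged trace will have a low baseline and a bump during the light, even with the circuit's effect completely blocked. Trainees would decide that the running doesn't need D2 receptors.

I should be ready for that bump. Opsin-free mice can ignore green pulses when drug-free and still speed up during them under raclopride, possibly because flashes stir a drowsy animal. The evidence is too thin to predict the size on our rig. I'll add fluorophore-only mice under raclopride, with the same power and previous exposure. Trainees will calculate light-on minus baseline distance per minute, avoiding percentages, which a low baseline inflates. The worksheet will allow "survives blockade" only if drugged opsin mice reliably outgain drugged controls.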